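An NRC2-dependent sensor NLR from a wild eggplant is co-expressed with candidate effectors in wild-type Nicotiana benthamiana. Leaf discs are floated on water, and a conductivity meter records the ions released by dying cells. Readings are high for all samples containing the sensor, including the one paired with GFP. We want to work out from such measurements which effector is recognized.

Write the leaked fraction of ions, schematically, as L = min(1, b + A + R). Here b is handling damage, A is death from the sensor activating helpers without an effector, and R is death from recognition. Subtracting the GFP control recovers R only below the ceiling. When A is large, both samples saturate and their difference vanishes.

A belongs to the pairing of sensor and helper. A weaker promoter keeps that pairing and may leave A large. Adding another helper keeps it too. The resident helpers must therefore be replaced.

First, express the sensor alone in wild-type and nrc2/3/4 plants. Leakage only in wild type implicates those helpers. Next, test wild eggplant NRCs in the knockout, with and without sensor, beginning with NRC2. Keep one that gives A near zero and supports a known sensor and effector pair. Evidence for this remedy is narrow, and donor helpers can also misfire, so measure A each time.

Finally, co-deliver sensor, chosen helper and each effector into knockout leaves. Subtracting the effector-free control now estimates R, provided the signal disappears with an unrelated sensor.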